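When does treating everything alike give an unfair answer? Consider tagging open regions of DNA with an enzyme. Untreated nuclei give better promoter signal at 37°C than at 55°C, but chemically fixed nuclei do the reverse. Carrying over the original temperature understates what fixed samples can deliver.

Or consider indole, which helps some bacteria withstand an antibiotic. Mutations can move the effective dose, so a mutant tested only at its parent's dose may seem unprotected, and its gene indispensable. Both errors mistake an ill-suited setting for a defect in the subject.

**Worked case**

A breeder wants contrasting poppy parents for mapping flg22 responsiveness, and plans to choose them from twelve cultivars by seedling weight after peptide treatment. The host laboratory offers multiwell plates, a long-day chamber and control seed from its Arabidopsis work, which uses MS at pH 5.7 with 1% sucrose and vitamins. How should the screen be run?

The host's medium is the counterpart of the inherited temperature or parental dose. A cultivar whose response it hides would resemble the supposedly unprotected mutant, and seasons could be spent crossing two responsive parents.

Poppy evidence, though sparse, points to sugar: 1% sucrose can obscure inhibition that Arabidopsis still displays. Germinate on solid MS, with sugar if convenient, then treat for six days in sucrose-free liquid MS with water or 5 µM flg22. Weigh at least eight seedlings per treatment and repeat. Include matched 1% sucrose wells in the pilot, and reject as an insensitive parent any cultivar that responds once sugar is removed.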